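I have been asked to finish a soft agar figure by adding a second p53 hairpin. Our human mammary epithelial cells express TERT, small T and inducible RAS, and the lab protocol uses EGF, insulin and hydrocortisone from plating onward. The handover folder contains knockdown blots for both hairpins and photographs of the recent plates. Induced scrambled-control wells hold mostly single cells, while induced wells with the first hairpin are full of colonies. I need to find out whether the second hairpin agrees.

The natural first move is to repeat the lab protocol with the extra line, and here that is right.

I would hesitate if the scrambled cells were making lots of colonies. In this kind of cell, a constant supply of EGF, insulin and hydrocortisone can allow growth despite intact p53 and conceal what knockdown does. That is when it helps to leave all three out for the first three days in agar while RAS is on. But our scrambled cells stay mostly single in complete medium, and the first hairpin stands well clear of them. There is no background to remove, and deprivation would only add a stress that I would have to interpret.

I will plate equal numbers of scrambled, first-hairpin and second-hairpin cells in complete medium, each with and without inducer. I will feed every two to three days and count at about three weeks, using one size cutoff across independent repeats. If both hairpins rise clearly above the scrambled control, I will report that they agree.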